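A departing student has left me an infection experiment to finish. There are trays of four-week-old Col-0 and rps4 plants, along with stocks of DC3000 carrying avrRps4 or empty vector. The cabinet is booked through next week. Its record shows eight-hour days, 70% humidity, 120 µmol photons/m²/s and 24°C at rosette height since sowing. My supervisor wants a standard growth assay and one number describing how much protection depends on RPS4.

The first thing to settle is the temperature the leaves have experienced, and the record gives 24°C. Trouble arises with Columbia plants at around 22°C, when backup defenses involving SNC1 can make an rps4 mutant look as resistant as its parent. At about 28°C, the comparison fails because the parent is susceptible too. These trays are already where I would have put them, so I can run the assay as requested.

I will leave the settings alone and keep the logger running through the infection. Each genotype gets each strain, on separate plants, at 5×10⁴ CFU/mL. I will plate leaf samples on day 0 to confirm equal delivery, then on days 2 and 4 to follow growth.

For each sampling day, I will take the mean log10 empty-vector count and subtract the mean log10 avrRps4 count within each genotype. That gives two protection values. Col-0 protection minus rps4 protection is the nonredundant contribution, and I will use day 4 for the headline number.

The usual control checks apply. Col-0 must show protection, or I will look for a bad inoculum or a heat excursion. If the vector strain grows poorly in the mutant, I will note elevated basal defense. Only strong, equal protection in both genotypes would give me a reason to try slightly warmer conditions. Tracking down a backup would then mean comparing wild type with single and double mutants involving SNC1 or RPS4B at two temperatures, but nothing in hand calls for that.

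Experience with the 24°C window differs among labs, so my own controls and an independent repeat will serve as the local check. I will report the estimate with its uncertainty as applying to Col-0 at 24°C. I can streak the strains today.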